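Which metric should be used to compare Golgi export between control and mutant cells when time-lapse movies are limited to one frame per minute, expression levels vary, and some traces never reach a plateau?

Use the fractional Golgi export rate for each cell, meaning the slope of log Golgi fluorescence against time during the early decline, in units of per minute. It's independent of brightness and needs no plateau, and one frame per minute is ample for export that takes tens of minutes.

Subtract background, measure integrated intensity in a mask from a separate Golgi marker, and divide by whole-cell fluorescence to correct for bleaching. Fit the same window in every cell, say 15 to 20 min, starting once the ER has emptied. Continued arrival from the ER makes export look slower, so check that the mutant doesn't simply fill its Golgi later.

Other metrics are better in particular cases:

- If the decline isn't roughly exponential, use the fraction of peak signal remaining at a fixed time, such as 30 min after the peak. It also makes a good companion to the rate.
- If ER delivery and Golgi exit overlap substantially, fit a compartment model to the ER and Golgi traces together. Alternatively, preload the Golgi at 20°C in your next experiment and time from warming.
- If you want a half-time, use time to 50% of peak in a survival analysis, treating cells that never get there as censored. Dropping them would remove the slowest cells and could hide your phenotype.

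Avoid normalising to the last frame or fitting a free plateau, because unfinished traces can't constrain it. Carrier counts are also unreliable at this frame rate.

Normalising doesn't correct for saturation of the export machinery, so plot rate against starting whole-cell intensity and compare genotypes over the same expression range. Exclude cells with saturated pixels, using the same rule for both groups.

Finally, run at least three independent experiments and test the experiment means, or use a mixed model with cells nested within experiments. Report the mutant to control rate ratio with its confidence interval.

If the mutant affects trans-Golgi sorting, a ratio near one only shows that bulk exit speed is preserved. In mammalian cells lacking AP-1, and possibly other sorting factors, microtubule-dependent tubules can still drain the Golgi of apparently unsorted cargo. Before calling the defect minor, look for excess tubules and repeat both genotypes in 10 µM nocodazole, from 4 h before release onward, masking all the scattered stacks. A lower ratio there suggests this bypass.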